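Damage can erase the very sign by which we recognise a thing. Infect a culture with a fluorescent reporter virus that fuses and kills cells, and some dying cells stop glowing while still on the dish. Count only green cells, and you miss the most advanced infections.

Or count tumor T cells with a probe for their receptors, after vaccinating against a self antigen. Impaired cells can fail to hold the probe, probably because their receptors are scarce or weak. The mechanism differs, but again the affected cells go uncounted.

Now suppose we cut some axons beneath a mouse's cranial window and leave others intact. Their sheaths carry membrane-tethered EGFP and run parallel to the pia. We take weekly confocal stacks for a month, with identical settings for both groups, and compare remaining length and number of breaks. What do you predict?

Identical settings sound fair, but only one group is injured, so any loss of visibility lands on that group. Our version of the darkened cell is the thin membrane that can link a sheath's bright pieces once its axon is gone. Confocal can miss it, probably because it is so dim. Controls should measure well, while injured sheaths will probably look shorter and more broken than they are.

So measure both groups with two-photon excitation at 920 nm, which can reveal those links. Choose your settings on degenerating sheaths. Before you subtract a gap, open the individual slices, raise the contrast, and confirm that it lacks signal for more than about 1.5 µm.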